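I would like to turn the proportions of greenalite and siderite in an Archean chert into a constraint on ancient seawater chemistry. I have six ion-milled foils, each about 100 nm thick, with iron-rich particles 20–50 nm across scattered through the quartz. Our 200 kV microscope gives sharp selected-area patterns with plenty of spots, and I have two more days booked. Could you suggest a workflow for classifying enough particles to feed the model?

Your proportions depend on correct identifications, so amorphize the quartz around each particle before collecting the pattern you classify. Quartz dominates your present patterns. Deleting its spots leaves double diffraction at g(mineral) ± g(quartz), which can be misassigned. The beam destroys quartz's order faster than that of either mineral, removing both sets of spots.

This is practical experience without measured dose thresholds, so rehearse on a spare particle.

1. Calibrate on fresh quartz (4.26 and 3.34 Å). Finish texture images and valence measurements first, since the change is permanent.
2. Save a starting pattern, then illuminate the whole selected area at imaging intensity. Condense gradually if needed, never fully.
3. Stop when a halo near 4 Å replaces the quartz spots. At unchanged tilt, mineral spots should stay put. New ones at 2.97 and 2.53 Å suggest decomposition to magnetite.
4. Tilt and record. Count greenalite when edge-on plates show both 7.2 Å and the roughly 23 Å superlattice. Count siderite from 3.59, 2.79, 2.35 and 1.73 Å.

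Check angles and X-ray spectra, and carry unresolved particles into the model as uncertainty.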